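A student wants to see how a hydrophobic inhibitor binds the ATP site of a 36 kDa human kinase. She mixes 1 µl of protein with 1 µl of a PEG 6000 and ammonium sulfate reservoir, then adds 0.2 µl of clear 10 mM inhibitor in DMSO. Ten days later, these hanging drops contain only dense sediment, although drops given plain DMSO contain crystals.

1. Most people would first use less inhibitor. Why wait?

That can reduce occupancy. Diluted DMSO cannot keep this compound dissolved, so she should first replace the solvent.

2. What should she prepare?

She should dissolve dry inhibitor to 10 mM in 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume, with 5 mM Tris-HCl pH 8.0. Each 2 µl drop still receives 0.2 µl.

3. Is rescue guaranteed?

No, the recipe is barely tested. She should compare both stocks in protein-free drops and confirm binding by omit map.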